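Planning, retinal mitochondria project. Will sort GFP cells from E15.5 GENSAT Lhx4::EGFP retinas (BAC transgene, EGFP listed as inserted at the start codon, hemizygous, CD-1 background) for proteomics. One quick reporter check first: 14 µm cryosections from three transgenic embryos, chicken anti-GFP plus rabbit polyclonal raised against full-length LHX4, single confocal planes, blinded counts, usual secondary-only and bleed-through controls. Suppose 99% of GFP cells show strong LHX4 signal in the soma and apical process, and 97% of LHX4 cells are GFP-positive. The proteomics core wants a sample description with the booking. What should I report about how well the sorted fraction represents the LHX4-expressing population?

Those percentages would look ideal on the booking, but where the signal sits bothers me. LHX4 is a homeodomain transcription factor and should be concentrated in nuclei. Strong staining through the soma and out along the apical process is what I expect of free EGFP. Why would the LHX4 channel have the shape of the reporter?

Optical spillover is covered by the bleed-through controls, and secondary-only sections cover tissue background, though they cannot show the anti-rabbit secondary recognising the chicken primary. Overlap between neighbouring cells is a poor explanation in single confocal planes, especially along thin processes. A polyclonal against full-length LHX4 might recognise LHX3, but that should also look nuclear, so it doesn't explain this pattern.

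What survives is that the staining may depend on the transgene. The listing says EGFP is inserted at the start codon, which should give no LHX4 protein, but I haven't verified the construct, and the BAC still carries Lhx4 coding sequence. An unexpected fusion or cytoplasmic fragment would be seen by this antibody in precisely the GFP cells. Antibody reactivity towards GFP or its detection reagents would look the same. Either way, I would be comparing the reporter with itself, and bright artefactual signal could lead me to overlook fainter, truly positive nuclei in GFP-negative cells. Both numbers would be compromised, and all three embryos share the problem because all are transgenic.

Hemizygous breeding gives me the comparison cheaply. I'll stain non-transgenic littermates beside transgenic sections, with LHX4 antibody alone and identical settings. Process staining confined to transgenics would implicate the transgene, its disappearance from both would implicate the GFP detection, and persistence in both would leave real cytoplasmic protein or an unrelated antigen.

For now I'll describe the sample as “EGFP-positive cells from E15.5 Lhx4::EGFP BAC retinas, correspondence to endogenous LHX4 not yet established” and omit both percentages. The reporter may well be faithful, but I think an artefact in this staining more likely than not.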